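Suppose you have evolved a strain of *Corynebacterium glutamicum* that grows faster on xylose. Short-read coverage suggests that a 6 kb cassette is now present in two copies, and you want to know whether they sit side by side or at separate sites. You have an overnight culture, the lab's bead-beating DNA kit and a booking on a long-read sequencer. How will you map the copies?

You need reads that cross both copies and reach unique sequence on either side, so you need molecules longer than 12 kb. Beads can leave you with 2–8 kb, and detergent alone tends to leave these tough cells unopened. Your map therefore depends on the lysis.

Borrow Zymolyase from the yeast bench. This bacterium has no yeast glucan, but the preparation also contains protease, which may help detergents through the envelope. That explanation is unproven, so keep the recipe whole.

Spin 25 ml of saturated LB culture at 4,000 × g for 5 minutes. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. Give it 30 minutes at 50°C, then 3 hours at 37°C. Extract the viscous lysate gently with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

Confirm roughly 20 kb on a gel before sequencing. Reads may still come out shorter, so map the copies using those anchored in both flanks.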